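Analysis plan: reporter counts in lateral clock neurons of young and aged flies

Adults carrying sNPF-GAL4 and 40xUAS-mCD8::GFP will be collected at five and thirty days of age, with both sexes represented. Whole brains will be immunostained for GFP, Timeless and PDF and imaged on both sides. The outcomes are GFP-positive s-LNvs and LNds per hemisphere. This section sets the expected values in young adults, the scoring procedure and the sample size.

Our planning baseline is approximately zero labeled cells of either class in females and fewer than 0.5 per class per hemisphere in males. We will not use the peptide's four s-LNvs and two LNds, because this driver is usually undetectable there despite reporter amplification. Those values could overstate yield tenfold or more. The baseline is provisional, applies to one line and does not establish a sex difference.

Each sex and age will therefore be piloted at ZT20. A scorer will identify neurons from Timeless and PDF with GFP hidden, then classify each for GFP. Brains with labeled mushroom bodies and unlabeled clock cells will be retained as valid zeros.

To obtain k positives, we will dissect k/(2rf) brains, taking positives per hemisphere (r) and the countable fraction (f) from the pilot. Where r approaches zero, the objective becomes bounding the frequency. For n wholly negative brains, we will report the 95% upper limit, 1 − 0.05^(1/n).

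Tables will give animals, hemispheres, identified cells and positives. Negative cells will not be described as lacking sNPF.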